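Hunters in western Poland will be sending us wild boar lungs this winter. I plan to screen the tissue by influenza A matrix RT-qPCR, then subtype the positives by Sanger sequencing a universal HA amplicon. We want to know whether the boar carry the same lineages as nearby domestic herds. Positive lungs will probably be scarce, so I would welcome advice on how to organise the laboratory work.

A strongly positive influenza sample does not guarantee a readable HA sequence. In nasal swabs from European domestic pigs, most positives fail with one of the universal primer sets, and the pan-HA-SIV pool restores about two thirds of the missing results. Whether either finding holds for boar lung is unknown, but you are looking for the same lineages, so compare the two reactions early.

1. Aliquot the RNA and choose about eight lung extracts with matrix Cq under 28, spanning the local lineages as far as possible. Lineage-specific multiplex RT-qPCR can help you choose. Fill any gaps with typed swabs from nearby herds, which test lineage coverage but say nothing about lung tissue.

2. Amplify one aliquot with your universal set under its normal conditions.

3. Amplify another with the pool, made from one pair apiece for avian-derived H1, human-derived H1, 2009 pandemic H1 and H3. Add 5 pmol of each primer to a one-step reaction of 25 µL containing SuperScript III and Platinum Taq.

4. Give the pool reactions 30 min at 48°C and 2 min at 94°C, followed by 45 rounds of 30 s at 94°C, 30 s at 55°C and 40 s at 68°C. Close with 2 min at 68°C.

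5. Run positive and no-template controls with both methods, and sequence the products. Score readable HA sequence, since a band alone does not identify anything. The pool's 180–230 bp fragment is enough to name a lineage.

6. Record any failures as influenza-positive but untyped. Even pig swabs usually fail above Cq 30, and a boar could carry an avian subtype outside the pool's four targets.

If your universal primers read nearly the whole panel, with every lineage represented, use them for the season. Otherwise, move to the pool for each lineage it recovers, and send strong lungs that defeat both reactions for metagenomic sequencing.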